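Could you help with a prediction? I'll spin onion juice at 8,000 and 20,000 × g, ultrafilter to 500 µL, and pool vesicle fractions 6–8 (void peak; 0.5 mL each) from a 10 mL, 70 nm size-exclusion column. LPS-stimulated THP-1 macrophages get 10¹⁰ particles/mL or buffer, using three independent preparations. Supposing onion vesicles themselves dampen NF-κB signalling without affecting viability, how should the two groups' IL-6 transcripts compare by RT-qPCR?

Let's ask what this column relies on. It was developed for fluids such as plasma and culture medium, where vesicles are much larger than most soluble proteins and the sample flows freely. Does onion juice qualify? We have removed debris with two spins, and 500 µL is an appropriate load for a 10 mL bed. Onion proteins are mostly several nanometres across, so they enter the pores and elute after our void peak. Quercetin, sulfur compounds and short fructans emerge later still.

Could proteins nevertheless travel with the vesicles? Some aggregates will, perhaps with large pectin fragments, which plasma lacks. To reverse our prediction, though, they would have to stimulate already LPS-activated cells enough to cancel the vesicles' inhibition. After clarification, early-fraction pooling and dilution to the working dose, that is unlikely. Carryover would matter more if we were proving which component is active, but here we are given that the vesicles are.

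So we expect lower IL-6 transcript levels with vesicles than with LPS plus buffer, because IL-6 induction depends strongly on NF-κB. We should see a higher IL-6 Ct after reference-gene normalisation and relative expression below one, probably reflecting partial suppression whose size must be measured.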